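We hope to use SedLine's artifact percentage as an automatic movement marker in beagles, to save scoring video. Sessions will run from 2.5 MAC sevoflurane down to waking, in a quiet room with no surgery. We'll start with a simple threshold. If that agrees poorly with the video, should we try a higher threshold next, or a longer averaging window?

Both adjustments assume that the warning has just one meaning. A general fault indicator may respond to too little signal as well as too much disturbance, and tuning it won't reveal which occurred. Your sessions begin with a largely silent cortex, so you might log the deepest dogs as moving, and even conclude that they need more anesthetic.

SedLine sometimes flags heavily suppressed EEG in immobile dogs. Under sevoflurane the average can exceed the awake value, so raising the threshold could lose real movement first. Isoflurane and propofol show the reverse ordering, on limited evidence and without explanation, so low artifact can't exclude heavy suppression either.

Try muscle activity as your marker next, and validate it against video. Check disagreements against raw EEG and suppression ratio. A flat trace with quiet muscles and acceptable impedance should prompt a look at dose and blood pressure.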